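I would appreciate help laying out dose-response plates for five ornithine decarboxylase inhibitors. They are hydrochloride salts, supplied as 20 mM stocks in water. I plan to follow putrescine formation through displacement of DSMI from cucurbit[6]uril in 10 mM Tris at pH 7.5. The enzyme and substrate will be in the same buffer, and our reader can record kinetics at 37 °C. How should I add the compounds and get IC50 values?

You can use the ordinary one-well assay and read it continuously. This reporter runs into trouble when inhibitors bring DMSO with them, because DMSO dims the host-dye complex and a routine 0.5% erases most of the window. Your stocks are in water, so that interference is absent. A separate reaction and dilution would only cost you reagents and your continuous traces.

1. Make a dilution series of each inhibitor in water or assay buffer. Ten threefold steps are a reasonable start, and you can recentre them after the first run.
2. Run the uninhibited reaction at a few enzyme concentrations. Choose one that gives a steady early fall in fluorescence, well above the noise.
3. Dispense enzyme, cucurbit[6]uril and DSMI, then add an equal volume of each inhibitor dilution in triplicate. Give the control wells the same volume of the diluent.
4. Include uninhibited wells and enzyme-free wells on every plate. As with any fluorescence assay, also read each compound with the reporter alone, to check that it does not change the signal itself.
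5. Preincubate at 37 °C for a fixed period, such as 15 minutes. Keep it the same throughout, since some inhibitors act slowly.
6. Start the reactions with warmed ornithine, at the same concentration in every well, and record fluorescence at regular intervals.
7. Fit the early, linear part of each trace, and subtract the enzyme-free slope. Calculate percent inhibition as 100 × (1 − inhibited rate/uninhibited rate).
8. Plot inhibition against the logarithm of the final inhibitor concentration, and fit a four-parameter logistic curve. Check that your concentrations cover both plateaus before reporting the IC50.

Report the substrate concentration and preincubation time with each value. Go ahead with your aqueous stocks, and compare all five inhibitors in this one-well format.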